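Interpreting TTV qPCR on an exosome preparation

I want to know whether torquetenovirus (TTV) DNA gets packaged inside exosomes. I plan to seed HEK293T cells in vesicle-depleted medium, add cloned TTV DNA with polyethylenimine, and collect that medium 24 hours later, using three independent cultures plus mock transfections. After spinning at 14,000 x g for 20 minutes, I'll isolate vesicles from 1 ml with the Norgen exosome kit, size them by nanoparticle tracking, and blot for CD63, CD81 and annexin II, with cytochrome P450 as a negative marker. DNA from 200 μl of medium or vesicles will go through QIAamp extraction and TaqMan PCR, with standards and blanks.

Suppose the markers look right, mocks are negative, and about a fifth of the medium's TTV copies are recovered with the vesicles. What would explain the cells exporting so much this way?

Polyethylenimine condenses DNA into positively charged particles, many of them about the size of exosomes. With no medium change, you will be collecting leftover transfection mixture, and a microgram of plasmid is roughly 10¹¹ copies. Your spin removes large aggregates, but smaller complexes can remain, stick to vesicles or co-purify in the kit. PCR then counts their DNA wherever it sits.

Your fifth is therefore most likely carried-over input DNA, and it does not demonstrate export. The markers only show that vesicles are present, and the mocks contain no TTV DNA to carry over.

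Run DNA and polyethylenimine in medium without cells through the whole procedure, and also spike them into mock-conditioned medium. Similar recovery would show that no packaging is needed. For the real experiment, wash the cells after transfection and collect into fresh medium. Purify on a density gradient, then digest with DNase, with and without detergent, adding heparin because polyethylenimine itself protects DNA. Copies that track with CD63 and become digestible only with detergent would support packaging.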